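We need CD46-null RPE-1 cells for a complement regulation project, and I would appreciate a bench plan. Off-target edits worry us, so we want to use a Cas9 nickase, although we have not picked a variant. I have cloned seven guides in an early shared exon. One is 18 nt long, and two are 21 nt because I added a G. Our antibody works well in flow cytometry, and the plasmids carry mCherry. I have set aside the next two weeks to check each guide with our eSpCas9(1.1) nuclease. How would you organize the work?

Spend those two weeks testing pairs with the nickase. The nuclease check could mislead you, because a guide that barely cuts with a high-specificity nuclease can still make an excellent partner with its D10A version. Your 18-nt and 21-nt guides are just the sort you might wrongly throw away.

1. Settle on the enzyme now. I suggest eSpCas9(1.1)-D10A for its activity and mismatch discrimination. Sniper-Cas9-D10A copes better with short spacers but gives up some specificity.

2. Map all seven guides and write down every combination on opposite strands, with PAMs pointing outward, up to around 100 bp apart. Find several partners for each if you can, so that one bad combination does not condemn a useful guide.

3. Deliver each combination with the nickase in three independent transfections. Run a non-targeting control and each guide by itself, topping up to the same DNA mass. A lone nick should leave most cells CD46-positive, so do not judge guides from those wells.

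4. Count mCherry-positive cells at about day 3 and CD46-negative cells at about day 10. Each well's score is (CD46-negative fraction − non-targeting CD46-negative fraction) / mCherry-positive fraction.

5. Order the pairs by score, calling them tied when the gap is within replicate variation. Keep every guide until all of its combinations have clearly been beaten.

6. Rerun the best few and sequence a PCR product spanning both nicks, where you should find mostly deletions. Use the pair that performs best reproducibly, letting off-target predictions decide a close contest.

If nothing works well, try the same guides with ordinary or Sniper D10A before ordering more.

I cannot promise that your unusual spacers will succeed. Experience is limited to plasmid delivery at a handful of targets, and it does not establish rescue when the added G mismatches the target. Your pair scores will answer that for these guides.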